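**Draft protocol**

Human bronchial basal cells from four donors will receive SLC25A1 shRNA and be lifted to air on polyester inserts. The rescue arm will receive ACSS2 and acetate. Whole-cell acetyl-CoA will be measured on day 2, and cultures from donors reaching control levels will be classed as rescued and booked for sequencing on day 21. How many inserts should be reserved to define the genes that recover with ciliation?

**Comments**

The schedule certifies recovery from the overall amount of a metabolite, replenished from a different source. Such a measurement cannot show whether the new supply reaches the process that needed the old one.

Here, acetate-derived acetyl-CoA could pass the day 2 test while ciliation stays impaired. Sequencing would then describe a deepened defect under the label "rescued", however many inserts were reserved.

In airway basal cells lacking citrate export, ACSS2 plus acetate reduces ciliated differentiation further, despite the enzyme's ability to raise acetyl-CoA. It probably feeds a different pool from ACLY, though harm from overexpression remains possible. Revise before booking:

1. Make SLC13A5 plus citrate the rescue arm, since these cells barely express the uptake transporter. Include transporter alone, and confirm that intracellular citrate rises.
2. Replace the day 2 criterion with FOXJ1 promoter accessibility and H3K27 acetylation.
3. Reserve inserts for ciliated area, FOXJ1 mRNA and goblet cells on day 21.
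4. Pilot the citrate arm, expecting partial rescue, and choose replicate numbers from its effect and the variation among donors.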